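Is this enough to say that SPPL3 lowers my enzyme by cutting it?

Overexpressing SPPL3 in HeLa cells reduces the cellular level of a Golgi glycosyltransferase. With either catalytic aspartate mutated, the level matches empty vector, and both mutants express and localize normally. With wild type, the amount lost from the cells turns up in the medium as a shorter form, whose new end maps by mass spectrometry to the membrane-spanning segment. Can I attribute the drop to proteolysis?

Yes, you can. The deciding detail is the shorter form in your medium. It has been cut in the membrane-spanning segment, and it accounts for the material missing from the cells.

Aspartate mutants deserve suspicion when a protein changes in abundance, especially upward, without any sign of being cut. The catalytic aspartates may then be binding and protecting an intact partner, and you would need an inactive mutant that keeps both residues, plus binding measurements, to separate the explanations. You have recovered the cleavage product itself, so there is no unexplained change for protective binding to account for.

Go ahead with the normal comparison of vector, wild type and aspartate mutants. Collect lysate and medium over the same interval, load known fractions of each, and keep the signals within the linear range. Calculate the released fraction as medium/(medium + lysate), after scaling both to the whole sample, and show its spread across independent transfections. Present that beside the mapped cleavage site and your expression controls, and state that the finding applies to overexpressed SPPL3.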